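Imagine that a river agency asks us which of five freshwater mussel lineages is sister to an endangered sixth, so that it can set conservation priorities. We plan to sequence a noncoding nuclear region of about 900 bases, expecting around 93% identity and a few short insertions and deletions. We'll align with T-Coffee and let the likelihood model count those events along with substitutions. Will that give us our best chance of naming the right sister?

You would think that more evidence must help. But remember who put those gaps there: a program did. Align small simulated families with ClustalW, and its errors cost the indel model dnamlε all of its advantage in branching order, even at about 94% identity. The aligner perhaps crowds unrelated bases into one column, imposing a false history on them. With short indels, an advantage survives on a score that includes relative branch lengths, but our agency is asking about branching order.

Does T-Coffee do the same to real mussel DNA? We have to find that out for ourselves. Generate a few hundred families on known six-lineage trees, with the length, divergence, gap sizes and tree shapes we expect. Now comes the essential move: throw away the true alignments and make T-Coffee align the bare sequences. Build trees from its output both with indels modeled and with gaps as missing, and tally how often each finds the true sister.

If the indel model leads by more than sampling error, we use it. Otherwise, the agency gets the tree built with gaps as missing.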